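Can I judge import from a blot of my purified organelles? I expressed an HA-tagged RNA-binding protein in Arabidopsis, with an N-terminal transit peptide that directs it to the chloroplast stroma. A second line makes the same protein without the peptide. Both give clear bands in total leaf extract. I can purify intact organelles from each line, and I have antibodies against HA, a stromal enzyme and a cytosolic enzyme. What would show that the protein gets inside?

Yes, use the blot. The case for caution is an HA-tagged protein sent to plant peroxisomes, which can deliver RNA efficiently yet be barely detectable there, so import is judged by targeting-dependent cargo. Your protein goes to chloroplasts, so the standard test applies. Load equal protein from both lines and probe for HA and both markers. Treat intact chloroplasts with thermolysin, with and without detergent. An imported protein should be trimmed to its mature size, accompany the stromal marker only in the targeted line, and resist digestion until the membranes are dissolved.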